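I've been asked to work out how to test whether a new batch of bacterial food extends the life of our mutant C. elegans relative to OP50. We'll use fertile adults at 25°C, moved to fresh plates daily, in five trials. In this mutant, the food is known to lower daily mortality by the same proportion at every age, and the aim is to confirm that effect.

Offspring could be mistaken for their parents, but daily transfers leave them behind before they mature.

More interesting is that one statistic will cover young and old animals together. Pooling shrinks an effect if some portions lack it or reverse it. That happens in ordinary diet comparisons at 25°C, where food mostly alters deaths before day 10. Later deaths wash out the difference, logrank can miss it, and an early-weighted Wilcoxon test should be prespecified.

But the effect I'm to confirm is proportional throughout life. Old worms carry the signal too, and discounting their deaths would waste information. These are the conditions in which logrank works best.

I'll therefore prespecify the ordinary logrank test, stratified by trial, run the foods side by side, and report the difference in mean lifespan with its confidence interval.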